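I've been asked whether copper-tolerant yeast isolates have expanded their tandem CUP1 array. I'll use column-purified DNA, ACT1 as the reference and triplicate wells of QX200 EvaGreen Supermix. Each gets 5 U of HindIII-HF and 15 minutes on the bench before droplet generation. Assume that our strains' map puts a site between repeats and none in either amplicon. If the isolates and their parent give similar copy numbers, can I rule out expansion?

That conclusion would rest on a preparatory reaction whose product I never see, run in a mixture designed for something else and below its usual temperature. Activity under one set of conditions needn't carry over to another, and the next step will return a number either way.

Here the unseen step is cutting the array apart. Joined repeats travel into one droplet and count once, so a long array and a short one could look much alike. I might discard a real expansion and go hunting for some other basis of tolerance.

With this pairing, the doubt is well founded. HindIII-HF, though recommended for ddPCR, leaves genomic DNA largely intact after 15 minutes at room temperature in this supermix. It cuts at 37 °C. The reason is unknown, and so is the size of the counting error, so I couldn't correct the numbers afterwards. Similar values would rule out nothing.

First, then, I'll make 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, and hold them for 15 minutes on the bench or at 37 °C. They go on a gel beside uncut DNA and a digest in the enzyme's own buffer. I'll adopt the condition that smears like that digest, and confirm that its copy number agrees with a predigested sample before comparing strains.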